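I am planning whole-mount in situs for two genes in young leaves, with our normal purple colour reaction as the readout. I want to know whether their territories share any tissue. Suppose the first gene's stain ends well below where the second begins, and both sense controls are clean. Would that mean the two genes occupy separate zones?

I should compare detection methods before calling them separate. In *Callitriche japonica* primordia, colour confines SPCH to the base, yet fluorescence also finds it apically, overlapping MUTE. My genes may behave differently, so I need a direct check.

For each probe, I'll hybridize one size-matched batch by the fluorescence protocol, then divide it among ordinary development, longer development and tyramide fluorescence with clearing and confocal imaging, each with a sense control. If either colour treatment matches fluorescence with a blank control, I'll use it. If fluorescence alone adds cells, I'll judge overlap from that.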